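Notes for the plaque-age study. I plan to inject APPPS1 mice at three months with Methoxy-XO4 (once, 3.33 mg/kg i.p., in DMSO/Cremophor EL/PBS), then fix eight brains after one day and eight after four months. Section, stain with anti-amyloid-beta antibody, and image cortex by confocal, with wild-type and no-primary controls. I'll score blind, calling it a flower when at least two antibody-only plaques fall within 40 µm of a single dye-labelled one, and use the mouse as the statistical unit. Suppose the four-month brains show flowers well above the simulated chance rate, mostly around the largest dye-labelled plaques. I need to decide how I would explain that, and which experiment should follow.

The likeliest explanation is that new plaques form preferentially near large, established ones, perhaps through shed seeds or locally elevated amyloid-beta. Follow up with repeated two-photon imaging through a cranial window to see whether satellites arise separately, grow and merge with the central plaque.

The dye dates the centres, and the one-day brains show how many neighbours simply escape labelling. Could retained dye create the flowers? That is unlikely, since free dye from one small dose clears within roughly a day, and the bound remainder sits in cores that become overgrown by unlabelled amyloid. Fixed sections leave open whether large plaques attract satellites or become large by absorbing them, which tracking individual plaques will resolve.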